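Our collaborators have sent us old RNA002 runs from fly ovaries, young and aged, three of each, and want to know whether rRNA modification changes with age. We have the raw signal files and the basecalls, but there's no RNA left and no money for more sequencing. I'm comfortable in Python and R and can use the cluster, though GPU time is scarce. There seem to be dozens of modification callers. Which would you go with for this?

I'd use Nanocompore. It compares two conditions directly, uses your replicates, supports RNA002 and runs on CPUs. It also needs no modification-specific model, which suits rRNA, where most sites are 2'-O-methylations or pseudouridines. Dorado's models for those require RNA004.

Check rRNA coverage first, because poly(A)-selected libraries contain only incidental rRNA, which may be unrepresentative. Map with minimap2, without splicing, to one copy of each mature rRNA, remembering that fly 28S is cleaved into two pieces. Aim for at least a few hundred reads per site in each sample, and downsample to about 1,000 to 2,000. Then run f5c eventalign in RNA mode on CPUs, with the options your Nanocompore version specifies.

As a cross-check, compare per-position mismatch and deletion rates, which is particularly good for pseudouridine. All six runs need the same basecaller version and model, so rebasecall just the rRNA reads if they differ. xPore is a good alternative if you want estimated modified fractions.

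Rank hits by effect size and agreement across replicates, since deep coverage makes trivial differences significant. Merge neighbouring hits, compare them with known sites, and shuffle the age labels to gauge the background. Ask whether young and aged samples were run in separate batches, too. Without RNA for validation, report hits as candidates, bearing in mind that rDNA variants can mimic modification changes.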